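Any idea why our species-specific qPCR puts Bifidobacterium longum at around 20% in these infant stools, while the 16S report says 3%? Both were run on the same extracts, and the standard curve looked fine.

My first bet is that the 16S primers are under-amplifying Bifidobacterium. Some common ones, especially standard 27F, have mismatches to it and can miss much of it in infant stool. Poor lysis is unlikely to explain the gap, since both assays used the same extracts.

First look at the genus total in the 16S report. If Bifidobacterium is near 20% or higher, the reads are there and most simply weren't named to species. If the genus is low too, get the primer sequences from the provider and compare them with B. longum, and check that its reads aren't being lost during filtering or merging.

The other main suspect is how the qPCR became a percentage. A good standard curve shows linearity and efficiency, but the standard's assigned concentration can still be wrong. Check that, and whether the numerator and denominator use the same units, since genomes, 16S copies and DNA mass are not interchangeable. Check for cross-reaction with other bifidobacteria too, particularly B. breve.

The quickest deciding experiment is to run a DNA mixture containing a known share of B. longum through both assays, allowing for 16S copy number. If sequencing reads low, repeat with primers that cover bifidobacteria, or use qPCR for this species. If qPCR reads high, remake the standards. Shotgun sequencing a few extracts would settle any remaining disagreement.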